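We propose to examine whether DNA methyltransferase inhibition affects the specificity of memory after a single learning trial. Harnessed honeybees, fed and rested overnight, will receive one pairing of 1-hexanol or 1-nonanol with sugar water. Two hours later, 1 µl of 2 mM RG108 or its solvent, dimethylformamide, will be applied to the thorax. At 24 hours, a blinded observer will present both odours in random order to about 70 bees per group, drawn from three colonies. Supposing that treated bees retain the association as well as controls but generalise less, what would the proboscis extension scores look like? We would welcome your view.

Extension to the trained odour measures retention, while extension to the untrained odour measures generalisation. Because 1-hexanol and 1-nonanol are both primary alcohols, some control bees should respond to both after a single pairing.

Could RG108 merely dull smell or appetite? It is applied two hours after training, so it cannot alter how the odour or sugar was perceived during learning. A general sensory or motor deficit remaining 22 hours later should also reduce responses to the trained odour, which here are preserved. Each alcohol serves as the trained odour for some bees, so reduced sensitivity to just one would not produce the pattern either, and the solvent is shared by both groups.

The scores should therefore show similar percentages of treated and control bees extending to the trained odour, with fewer treated bees extending to the novel one. More treated bees will respond to the trained odour alone and fewer to both, giving a higher discrimination score and indicating a more odour-specific memory at 24 hours.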